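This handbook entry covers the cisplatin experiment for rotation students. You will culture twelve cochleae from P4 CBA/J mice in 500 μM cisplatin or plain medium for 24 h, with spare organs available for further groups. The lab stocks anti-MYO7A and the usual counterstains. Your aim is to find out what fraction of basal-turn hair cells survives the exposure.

1. Score by phalloidin and intact nuclei. This exposure almost abolishes MYO7A staining in these explants yet leaves nearly every hair cell in place, so counting positive cells greatly overstates death.
2. Allocate at least four organs each to untreated, treated and washout groups. Give the last group 24 h without drug, which restores staining almost fully and shows that the cells persist.
3. Fix for 25 min in 3% formaldehyde. Block for 1 h in PBS with 1% BSA, 3% donkey serum and 0.2% saponin to limit background.
4. Apply anti-MYO7A (1:100) and anti-cleaved caspase-3 (1:200) overnight. Follow with secondaries (1:100) and 0.25 μM phalloidin for 1–3 h, then Hoechst, so that cells are visible without MYO7A.
5. Collect confocal stacks, including high-gain MYO7A to catch faint signal. Inspect caspase-3 from the side, because strongly positive supporting cells are easily mistaken for dying hair cells.
6. Count phalloidin-identified hair cells with intact nuclei along 100 μm of basal turn, including MYO7A-negative ones. Record this as a percentage of the untreated count.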